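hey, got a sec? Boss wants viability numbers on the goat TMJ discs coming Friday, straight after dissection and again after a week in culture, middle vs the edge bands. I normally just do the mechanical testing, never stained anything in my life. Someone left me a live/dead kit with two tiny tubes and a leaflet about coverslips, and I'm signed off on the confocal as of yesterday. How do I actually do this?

You'll stain thin slices and count green (live) cells against red (dead) nuclei. The tubes should be calcein AM and ethidium homodimer, usually 4 mM and 2 mM, but check the labels. TMJ disc is dense and needs more dye and time than the leaflet says, so practise on fresh tissue before Friday if you can, which also tests the inherited kit.

1. Dissect aseptically and halve each disc front to back, so both halves contain the middle and both bands. Keep them wet and never freeze them.
2. Culture one half in DMEM with 10% serum and antibiotics at 37°C and 5% CO2, changing the medium every two days.
3. From the other half, cut 0.5 to 1 mm slices of each region with a fresh blade. These double as your live controls. Kill a spare slice in 70% ethanol for 30 minutes as your dead control, then rinse everything in PBS.
4. Just before use, add 12.5 µL calcein and 10 µL ethidium to 5 mL serum-free DMEM, giving 10 and 4 µM. Borrow some Hoechst 33342 and add it at 10 µg/mL to mark all nuclei. Wear gloves.
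5. Rock the slices in stain for 90 minutes at 37°C in the dark, rinse, and image straight away, unfixed, in a glass-bottomed dish.
6. Use the 10x objective with the 405, 488 and 561 nm lasers. Take three stacks per region in 5 µm steps, roughly 30 to 100 µm deep, because cutting kills the surface cells.
7. Count with Fiji's Cell Counter. Viability is green divided by green plus red, scoring any cell with a red nucleus as dead. Report one value per region per goat.
8. Repeat on day seven with fresh slices from the cultured half, avoiding the old cut edge.

Check that every fresh region is mostly green before trusting the numbers. Dense collagen can keep calcein out while ethidium gets in, making healthy tissue read dead, which a dead control can't reveal. If lots of nuclei are only blue, slice thinner or try loosening the matrix before staining with 1 mg/mL Collagenase P in serum-free DMEM for an hour at 37°C (borrow some by Friday). That recipe is for spinal discs, so check it restores green in yours without lowering red counts in killed slices, then treat all regions alike at both time points. Book the confocal for both days now.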